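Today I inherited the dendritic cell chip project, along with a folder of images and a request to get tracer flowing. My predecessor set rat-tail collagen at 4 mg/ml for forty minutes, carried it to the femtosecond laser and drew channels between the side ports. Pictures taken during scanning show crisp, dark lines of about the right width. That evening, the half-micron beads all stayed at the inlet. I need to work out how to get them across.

My first instinct is to sonicate the beads and raise the inlet pressure. But that assumes there is a passage to clear, and all I have are pictures taken while the tracks could still hold gas. Those bubbles last anywhere from tens of seconds to two hours.

The forty minutes worries me much more. Collagen that young feels solid, yet a cavity blown into it shuts when the bubble goes. Incomplete crosslinking is the likely explanation, though it is unproven. My beads probably had nowhere to go.

So I'll pour new gels today, keep them wet, and write tomorrow, roughly 24 hours after setting. I'll tune the dose on one of those gels at my working depth, aiming for 8 µm. Once the gas has vanished, I'll inspect cross-sections by confocal reflectance and try the same beads at the original pressure, with no cells present.

A full day may be longer than necessary. If scheduling gets tight, I can repeat one pattern across several gel ages and adopt the youngest that reliably stays open and carries beads.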